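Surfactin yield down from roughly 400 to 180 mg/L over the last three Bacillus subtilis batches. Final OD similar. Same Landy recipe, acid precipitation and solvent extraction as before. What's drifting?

My first suspect is the inoculum, particularly if it comes from a repeatedly subcultured plate or an often-thawed stock. Poor producers can take over without changing the final OD. Streak from your oldest frozen stock and keep preculture age fixed.

Next is recovery. A drifting pH probe can leave the precipitation incomplete, so recalibrate, confirm pH 2 with a strip and leave it overnight at 4 °C. Then consider the medium, especially a new yeast extract lot, a different water supply or an ageing iron or manganese stock. Remake the stocks and check the culture pH, since surfactin starts precipitating as it falls towards 5 and gets discarded with the cells. Finally, changes in fill volume, shaking or harvest time can cut the titre, and any foam that escapes takes surfactin with it.

The quickest way to separate these is to assay a retained supernatant directly by HPLC, diluted 1:1 in methanol, against a fresh standard. A normal titre points to the extraction or your old standard, while a low one points to the culture. Without HPLC, compare oil spreading on serial dilutions of good and poor supernatants.

If it is the culture, run current and archived inocula in old and fresh medium, sampling at 24, 48 and 72 hours. Should all four stay low, check the shaker speed and temperature, then get a fresh copy of the strain.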